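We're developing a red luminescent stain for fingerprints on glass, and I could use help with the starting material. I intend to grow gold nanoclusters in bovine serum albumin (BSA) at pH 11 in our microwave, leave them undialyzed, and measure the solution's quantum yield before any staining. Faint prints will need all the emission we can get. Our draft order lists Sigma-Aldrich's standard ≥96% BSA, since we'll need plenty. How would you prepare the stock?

Change that order. Clusters made your way in non-defatted ≥96% BSA have a quantum yield about 30% lower than those in non-defatted ≥98%, which is the sensible grade when nothing is to be added. The highest yield comes from defatted ≥98% BSA plus six equivalents of palmitic acid, a supplement worth roughly a quarter over the defatted protein by itself.

Prepare the aqueous reagents with deoxygenated deionized water. Give 40 mg of BSA in 1 mL a vigorous 90-second stir with 1 mL of 10 mM chloroauric acid. Introduce 0.2 mL of 1 M sodium hydroxide, stir 90 seconds longer, and microwave for 10 seconds at 150 W. After 20 minutes at room temperature, move it to 4 °C. For the day-four yield, excite a 1 mg/mL dilution at 280 nm and compare its 650 nm band with tryptophan, taken as 0.12.

For your fingerprint stock, buy defatted ≥98% BSA and dose each batch with 62 µL of 15 mg/mL palmitic acid in ethanol as soon as the synthesis is finished.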